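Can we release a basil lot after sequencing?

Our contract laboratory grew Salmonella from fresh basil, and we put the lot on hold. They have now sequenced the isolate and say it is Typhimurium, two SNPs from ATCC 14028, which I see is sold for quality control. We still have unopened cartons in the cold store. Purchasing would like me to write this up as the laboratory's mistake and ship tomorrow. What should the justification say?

Keep the hold, because that match cannot justify release. Descendants of ATCC 14028 turn up in produce, livestock and rivers, and many match laboratory stocks exactly. Stocks themselves commonly differ by a few SNPs, so two SNPs fits either a bench accident or Salmonella on your basil.

The most useful question is which controls the laboratory actually uses, and when. Manual work on this strain beside your sample makes contamination more plausible. If nobody who handled the sample keeps it, contamination is unlikely.

Next, request a whole-assembly comparison. An engineered marker points to a laboratory, whereas a newly acquired natural plasmid or prophage leans towards an outside source. Usually there is neither, which tells you nothing. Ask where close relatives have been recovered, and review the grower's water and animal exposures.

Send unopened cartons to an independent laboratory, remembering that patchy contamination can give a negative retest. Sequencing the same isolate again cannot reveal how it entered the culture. For now, write that the lineage occurs both in laboratory stocks and in real infections, and that the source is unresolved.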